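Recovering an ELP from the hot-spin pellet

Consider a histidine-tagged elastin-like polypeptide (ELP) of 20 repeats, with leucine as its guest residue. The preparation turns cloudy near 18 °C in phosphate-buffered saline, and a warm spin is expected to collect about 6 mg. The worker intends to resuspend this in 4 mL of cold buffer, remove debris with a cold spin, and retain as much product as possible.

Short, hydrophobic ELPs can remain aggregated far below the temperature at which they assembled, even when longer versions dissolve readily. After gentle mixing alone, the cold spin may discard the product. The chief safeguards are brief warming and cold sonication.

1. Warm only until the protein aggregates, spin promptly, and chill the pellet at once. Room temperature counts as warm here.
2. Add enough ice-cold buffer to stay below about 0.4 mg/mL. For 6 mg, this means more than 15 mL.
3. Before the cold spin, bath sonicate on ice for 30 minutes, replacing melted ice. Pellets may need longer.
4. Examine an unspun aliquot by dynamic light scattering in a prechilled cuvette at 5 °C. Free chains measure under about 10 nm, and aggregates measure hundreds of nanometers or more. For crude material, spin a small portion and compare supernatant and pellet on a gel.
5. If product remains insoluble, add cold buffer and sonicate again.

These figures are starting points, and experience varies between laboratories, so complete the check before spinning the batch.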